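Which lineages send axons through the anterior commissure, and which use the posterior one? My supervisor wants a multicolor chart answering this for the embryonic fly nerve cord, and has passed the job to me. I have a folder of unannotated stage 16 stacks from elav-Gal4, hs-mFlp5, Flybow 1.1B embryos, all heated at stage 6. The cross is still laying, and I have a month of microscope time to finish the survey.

Everything in that folder shares one shock time, and that limits what it can contain. The color switch seems to take place in neuroblasts that have left the neuroectoderm, so late arrivals such as NB2-4 and NB4-4 will probably be rare. Another month of stage 6 shocks would mostly give me duplicates.

First, I'll annotate the folder and start a table of lineage against shock time. Then I'll collect eggs in one-hour batches at 25°C. Most will form a new cohort, heated only at stage 11, when they are 6–7 hours old. The others will top up the early cohort at stages 5–8, when they are 2.5–3.5 hours old. I need both, because a late shock misses much of an early neuroblast's output.

For either group, I'll try sealed agar plates in 37°C water for 28 minutes, shortening that if clones overlap. Late embryos then spend 20 hours at 14.5°C and 2 hours at 25°C. Early ones spend 16–18 hours at 14.5°C and 5.5 hours at 25°C. The cold restrains further switching, and the warmth improves fluorescence. I'll image them alive at stages 16–17, with unswitched GFP outlining the commissures.

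Scoring needs care too. A neuroblast has often divided before it switches, so its oldest neurons keep the default color. NB1-2 without its TB neuron is still NB1-2, and an unseen projection may simply be unlabeled. I'll assign identities from cluster location and the axons I can see, then mark on the chart what dye-labeled references show in addition. Where a missing branch matters, I'll label single neuroectodermal cells with DiI.

Finally, I'll review the table weekly. The evidence for this timing is indirect, and two windows may not capture everything. For any row that stays nearly empty, I'll retime the shock toward that neuroblast's delamination before mounting more embryos.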